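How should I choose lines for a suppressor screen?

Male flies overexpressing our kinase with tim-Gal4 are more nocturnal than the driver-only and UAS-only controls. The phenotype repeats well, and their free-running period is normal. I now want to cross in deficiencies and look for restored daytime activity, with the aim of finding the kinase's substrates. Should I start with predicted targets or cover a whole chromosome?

A screen started now could label genes as kinase partners when they merely modify the response to making extra protein. Unrelated proteins driven by tim-Gal4 can also shift day/night activity with normal period and rhythm strength. Your controls lack a driven protein, and repeating the experiment would repeat that artifact too.

Before choosing deficiencies, drive the kinase, a catalytic mutant, lacZ and luciferase from matched constructs in one background. Include all four UAS-only lines and the driver alone. Record about 32 males each, together, for five days in light-dark and at least four in darkness. Score each fly as (D − N)/(D + N), with D and N its mean day and night activity, and run ANOVA with Tukey's test within each lighting condition.

Proceed only if the kinase consistently separates from both unrelated proteins and its parental controls, beyond any UAS-only differences. A substrate hunt also needs a difference from the mutant at comparable protein levels. The mutant alone is insufficient, since it may retain binding or some activity. If lacZ and luciferase mimic your phenotype, choose another readout for the screen.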